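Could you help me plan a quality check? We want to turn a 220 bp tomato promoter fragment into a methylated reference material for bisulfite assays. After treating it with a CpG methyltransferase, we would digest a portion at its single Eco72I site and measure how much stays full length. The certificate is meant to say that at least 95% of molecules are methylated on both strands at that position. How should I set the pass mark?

Set it from controls, because 95% survival can overstate your material's quality. Short duplexes methylated on just one strand, either one, are partly cut by Eco72I at 1.8 units per pmol over 16 hours at 37 °C. Unmethylated duplexes are entirely cleaved, and doubly methylated ones barely at all. That one-strand response is unproven at 220 bp, so start with those conditions and calibrate at your own length.

1. Prepare versions of your fragment from synthetic strands, with the site's central CpG methylated on neither strand, the top, the bottom or both.
2. Digest them together with your reference and its untreated precursor, at equal units per site.
3. Use a urea gel suited to your fragment sizes, since a native gel would score nicked molecules as intact.
4. Confirm that unmethylated DNA is all cleaved and the doubly methylated control resists. Measure the cleaved fraction for the one-strand controls (h) and your reference (C).

Incomplete methylation could be as high as C/h. An h of 0.4, for instance, would allow only 2% cleavage. Issue the certificate when C is no greater than 0.05 × h.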